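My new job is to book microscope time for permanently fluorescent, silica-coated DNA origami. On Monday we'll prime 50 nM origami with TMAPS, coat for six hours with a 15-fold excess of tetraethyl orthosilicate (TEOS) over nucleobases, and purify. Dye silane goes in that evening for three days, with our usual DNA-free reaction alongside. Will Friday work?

This coat combines a plain precursor with a bulky functional one. When such reagents compete, the quicker can set the product's character. That is probably why TEOS can make coatings undegradable even with fivefold more of the cleavable silane BTDS. Labs report mixed outcomes, so I'd test any such blend, and for degradability I'd use BTDS alone, with more precursor and time.

But competition needs both reagents in solution together. Our purification removes free TEOS before the dye arrives, and a permanent shell is exactly what we want. Sequential addition is the established route for this purpose, and three days is the recommended labelling time.

I'll keep the protocol, end the dye incubation on Thursday evening, and book Friday morning.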